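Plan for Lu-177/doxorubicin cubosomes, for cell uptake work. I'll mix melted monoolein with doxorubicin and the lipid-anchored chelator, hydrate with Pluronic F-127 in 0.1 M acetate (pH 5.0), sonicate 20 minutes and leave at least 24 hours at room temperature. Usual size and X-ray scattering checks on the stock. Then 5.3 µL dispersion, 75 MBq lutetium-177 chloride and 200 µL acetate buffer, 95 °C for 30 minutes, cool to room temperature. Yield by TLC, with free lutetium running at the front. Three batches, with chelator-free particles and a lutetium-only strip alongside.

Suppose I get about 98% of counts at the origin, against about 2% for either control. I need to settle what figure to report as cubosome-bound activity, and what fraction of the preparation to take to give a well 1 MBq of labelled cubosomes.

We are borrowing hot labelling and TLC from covalent chelator conjugates, which survive heating and keep their chelator attached. Do self-assembled particles behave likewise? At 95 °C monoolein can leave its cubic phase, but that transition generally reverses on cooling, F-127 limits aggregation, and half an hour at pH 5 causes little hydrolysis. To change our figure, heating would have to shed chelator or remove appreciable lipid from suspension, and neither is likely.

Next, could origin counts be something else? Colloidal or nonspecifically adsorbed lutetium would appear in our controls, which give only 2%. Labelled chelator outside particles might also stay at the origin, but with lipid at roughly millimolar levels, its anchor should strongly favour the bilayer.

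So we report about 98% cubosome-bound activity by TLC, or 73.5 MBq, quoting the controls alongside. We need not subtract their 2%, since that background applies only to the small unchelated remainder. For 1 MBq we take 1/73.5, or 1.36% of the mixed preparation. That is about 2.8 µL of 205 µL, slightly more once we include the lutetium solution's volume. For later use, we correct for decay of about 10% per day.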